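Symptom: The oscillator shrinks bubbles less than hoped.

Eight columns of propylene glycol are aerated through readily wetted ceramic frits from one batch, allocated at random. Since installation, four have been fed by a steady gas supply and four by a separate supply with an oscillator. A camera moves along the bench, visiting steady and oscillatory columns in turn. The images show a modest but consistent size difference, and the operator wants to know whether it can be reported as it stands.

Data like these arise when each frit makes bubbles according to its own pores and gas feed, while room temperature and imaging conditions vary across the session. Visiting the two groups in turn spreads that variation over both.

Alternation causes trouble when the same porous diffuser is switched between modes in a viscous liquid that wets it. Oscillation can leave its later steady bubbles smaller for half an hour or possibly until it is dried, so its baseline has to be recorded beforehand. On this bench, the steady frits have their own supply and have never received oscillating gas. Only the camera alternates. Keep the schedule and analyze the data normally.

1. Confirm that mean outlet flow, liquid depth and temperature were comparable across columns, and that bubble size had settled before imaging.
2. Check the length calibration at each camera position. Apply the same detection settings at the same height above every frit.
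3. Calculate a number-mean diameter for each visit and plot it against time. If there is a shared trend, make sure both groups cover the same period.
4. Average the visits to get one value per column. There are four independent replicates per mode, however many bubbles were counted.
5. Average the steady columns to obtain S and the oscillatory columns to obtain O. The fractional reduction is 1 − O/S.
6. Calculate a Welch confidence interval for S − O from the column values, which includes variation among frits. Overlay the size histograms to see where the distributions differ.

If the checks pass, report the modest reduction along with the interval for the difference. If that interval includes zero, say that the experiment has not resolved an effect. There is no reason to discard the later steady images, add waiting periods or dry the frits between visits.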